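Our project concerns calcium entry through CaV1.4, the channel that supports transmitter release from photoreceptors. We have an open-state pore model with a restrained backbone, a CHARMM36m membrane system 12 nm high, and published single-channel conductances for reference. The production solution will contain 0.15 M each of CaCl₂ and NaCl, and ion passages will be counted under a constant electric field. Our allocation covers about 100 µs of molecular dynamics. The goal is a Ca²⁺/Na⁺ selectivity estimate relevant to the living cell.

The primary estimate will come from mixtures at about 100 mV or less. A stronger field would yield more crossings, but similar models can lose a preference of several tens to one almost entirely by 200 mV. Selectivity depends on resident calcium blocking sodium, and the extra drive may undermine that block.

1. We will define effective voltage as V = fELz, with charge-scaling factor f, input field E and box height Lz. For f = 0.87, a field of 9.5 mV/nm gives 99 mV. Conductance will be Nq/(tV), for N crossings in time t and unscaled charge q.

2. We will scale ions and charged side chains, remove overlapping NBFIX corrections, and refit the calcium radius to a Ca–water oxygen distance of 0.242 nm. Starting from 0.87, we will tune f against experimental conductance near 100 mV, adjust E accordingly, and validate against unfitted cations or mutants.

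3. We will devote 60 µs to low-voltage mixture replicates, anticipating roughly four calcium crossings per microsecond. Any higher-voltage series will be reported separately, and ratios will be compared only at matched effective voltage. Linear single-salt currents will not justify pooling.

4. At each voltage, we will compare sodium conductance and filter occupancy with and without calcium. An intact block should suppress sodium by hundreds of times.

5. We will report both counts and a 95% interval, converting exact binomial limits on the calcium fraction p into ratios with p/(1 − p). Zero sodium crossings will give only a lower bound.

6. We will cross-check with free-energy barriers that include the incoming third ion, since omitting it can roughly double the calcium barrier. The estimate exp(ΔΔG‡/RT) ignores the field and alternative pathways, so it will not be treated as a predicted crossing ratio.

Evidence for the voltage threshold is limited, which makes step 4 our own check. We will claim neither greater selectivity at untested lower voltages nor a loss of selectivity in real channels at 200 mV.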